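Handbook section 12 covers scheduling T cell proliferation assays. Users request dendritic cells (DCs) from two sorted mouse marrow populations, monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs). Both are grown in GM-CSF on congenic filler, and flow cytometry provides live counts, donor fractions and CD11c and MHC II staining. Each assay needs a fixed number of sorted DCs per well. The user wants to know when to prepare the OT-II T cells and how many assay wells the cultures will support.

1. Book T cells around day 7 for MDP cultures and provisionally within days 16–21 for GMP cultures. GMP-derived DCs peak after the second week, so a shared harvest on days 6–9 would leave that arm short of stimulators.
2. Seed 500–1,000 progenitors with 50,000 filler cells per well. Exchange half the GM-CSF medium every three to four days to sustain a three-week culture.
3. Count pilot wells on days 7, 14, 17 and 21, because these dates come from a single laboratory. Added IL-4 or FLT3 ligand requires its own time course.
4. Calculate yield as live cells × donor fraction × DC fraction among donor cells. Divide the peak yield, less sorting losses, by the DCs needed per assay well. Percentages alone can climb while numbers drop.
5. Pipette gently to spare adherent macrophages, then sort live, donor-marked, CD11c+ MHC II-high cells. Expect the GMP product to be mainly CD32b+.
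6. Report culture age with the proliferation results, because comparing each lineage at its own peak confounds age with origin.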